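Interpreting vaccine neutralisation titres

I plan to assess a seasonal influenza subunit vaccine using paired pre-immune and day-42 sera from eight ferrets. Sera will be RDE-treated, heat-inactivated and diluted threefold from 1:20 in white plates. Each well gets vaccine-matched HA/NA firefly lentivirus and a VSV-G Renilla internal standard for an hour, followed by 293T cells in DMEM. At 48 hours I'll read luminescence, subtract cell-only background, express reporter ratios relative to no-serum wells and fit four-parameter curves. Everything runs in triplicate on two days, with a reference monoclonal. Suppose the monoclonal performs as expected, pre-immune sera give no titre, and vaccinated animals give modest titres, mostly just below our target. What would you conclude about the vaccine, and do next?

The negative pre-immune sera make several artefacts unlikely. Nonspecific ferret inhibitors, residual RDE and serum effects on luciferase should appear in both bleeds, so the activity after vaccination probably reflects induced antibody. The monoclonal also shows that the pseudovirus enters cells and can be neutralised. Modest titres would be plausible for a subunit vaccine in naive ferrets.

Whether the vaccine really falls short rests on an untested assumption, that serum leaves the standard alone. Anything selectively lowering Renilla would raise the ratio. Pre-immune sera would still give no titre, and a purified monoclonal would behave normally, so neither result excludes it.

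Nothing about an influenza vaccine predicts such an effect. It has been observed experimentally with ferret sera, which can inhibit VSV-G pseudovirus nonspecifically even after RDE and heating. The cause is unknown, and evidence on its size and frequency is thin. If half the standard were lost, a true 30% infectivity would read as 60%, which could push a passing titre below your target.

I would conclude that the vaccine induced neutralising activity, but would not yet call it inadequate. First plot Renilla alone against dilution for both bleeds, relative to no-serum wells, looking hardest at 1:20. If it dips in concentrated serum, even equally in both bleeds, refit from firefly alone against no-serum wells, using the paired pre-immune sera for specificity. If it stays near 100%, the modest titres stand.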